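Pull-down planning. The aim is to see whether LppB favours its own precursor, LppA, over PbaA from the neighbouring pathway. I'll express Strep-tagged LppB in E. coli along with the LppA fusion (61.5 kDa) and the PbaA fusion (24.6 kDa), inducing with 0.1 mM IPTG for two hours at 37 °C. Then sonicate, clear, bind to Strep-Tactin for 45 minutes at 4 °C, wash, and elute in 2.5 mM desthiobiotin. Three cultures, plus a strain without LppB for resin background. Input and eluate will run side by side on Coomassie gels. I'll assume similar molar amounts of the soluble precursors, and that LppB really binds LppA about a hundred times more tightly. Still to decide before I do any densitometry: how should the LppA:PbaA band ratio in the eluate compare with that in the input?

Consider what an LppB molecule encounters. For two hours it sits among both precursors, probably at tens of micromolar, so it may bind either. If they compete for one site and both are in excess, it will carry LppA about a hundred times as often. The risk is that LppB greatly outnumbers LppA, uses it up and then fills its spare sites with PbaA. That would compress the apparent preference, but erasing it would require nearly equal recovery of both precursors. This is unlikely after lysis dilutes everything, since the 45 minutes on resin and the washes give the weaker complex time to come apart. If the affinity difference lies mainly in the off-rate, washing will sharpen the preference. You would lose LppA too only if its own complex were short-lived, and nothing here suggests that.

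The other concern is staining. Coomassie reports roughly mass, so equimolar LppA looks about 2.5 times as strong as PbaA before any selection. That factor cancels when you divide the eluate ratio by the input ratio, provided the bands are in the linear range. Host proteins under the input bands, such as GroEL near 60 kDa, won't cancel, but should cause an error much smaller than the expected enrichment. Use cleared lysate as the input and check it against a lane without the precursors.

The LppA:PbaA ratio should therefore be much higher in the eluate than in the input. Expect roughly 2.5:1 going in, and a clear LppA band coming out with PbaA faint or at the no-LppB background. Ideal competition would give about 250:1, beyond what Coomassie can reliably measure. Report the enrichment as a lower bound if PbaA is undetectable, and read it as evidence of preference, since expression levels and washing prevent it from being a ratio of dissociation constants.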